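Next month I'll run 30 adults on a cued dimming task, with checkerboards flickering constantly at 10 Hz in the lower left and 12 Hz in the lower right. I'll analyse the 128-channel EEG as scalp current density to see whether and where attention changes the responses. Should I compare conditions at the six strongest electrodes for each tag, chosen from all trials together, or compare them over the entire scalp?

Six electrodes would be tidy, and choosing them from all trials feels safe. But pooling only keeps me from favouring one condition. I would still be betting that attention acts where the signal is biggest.

For my display, that is a bad bet. The left checkerboard's response peaks over the right hemisphere, while its attention increase appears over the left, and the reverse holds for the right checkerboard. My six electrodes would leave the relevant region untested. I could justify a fixed set if I cared only about the peak, or had independent, comparable data pinpointing the electrodes that show the effect, but neither applies.

So I need each person's attended-minus-unattended maps, for evoked power and inter-trial coherence, with the tags kept apart. Those go into a two-tailed cluster-based permutation test. For my cap, 1,000 permutations and an average of 7.3 neighbours per electrode are workable. I'll draw the attended, unattended and difference maps in a row, and I won't read an ipsilateral cluster as proof that nothing changes at the peak.

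I'm going with the entire scalp.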